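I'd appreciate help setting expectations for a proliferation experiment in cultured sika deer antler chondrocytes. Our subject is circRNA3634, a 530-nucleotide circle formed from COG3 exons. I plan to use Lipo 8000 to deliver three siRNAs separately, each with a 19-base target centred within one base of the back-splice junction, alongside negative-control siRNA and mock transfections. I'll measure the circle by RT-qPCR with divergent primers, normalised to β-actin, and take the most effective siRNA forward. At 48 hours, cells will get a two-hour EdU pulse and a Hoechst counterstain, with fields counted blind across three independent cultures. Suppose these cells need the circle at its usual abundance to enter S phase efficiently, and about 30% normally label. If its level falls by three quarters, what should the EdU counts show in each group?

Imagine we finish with good knockdown, matching controls and fewer EdU-positive nuclei, yet we are wrong to credit the circle. What could we have missed?

One candidate is linear COG3 mRNA, which our divergent primers cannot see. Each half of the siRNA target also occurs in that transcript, so let's draw the pairing. With a 19-base target centred within one base of the junction, we get only about 8 to 11 matching bases on either side, and those stretches are separated in the linear RNA. Efficient Argonaute cleavage needs pairing through the seed, across guide positions 10 and 11, and several bases beyond. The circle provides that, while a half-site doesn't. Seed pairing alone could cause some repression, but it is usually weak in coding exons. Substantial COG3 depletion is therefore unlikely, and qPCR on exons outside the circle can confirm that using the same cDNA.

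The other candidate is seed-mediated repression of an unrelated growth gene, which a negative control with a different sequence wouldn't reproduce. This can happen with any siRNA and could alter the size of the drop. To overturn our prediction, though, it would have to stimulate S-phase entry enough to offset losing a required RNA, and nothing here suggests that. A second effective siRNA or a rescue would strengthen the attribution later.

So we should expect about 30% of Hoechst-stained nuclei to be EdU-positive in both the mock and negative-control groups, and a clearly smaller fraction with the selected siRNA across the three cultures. Something like 10 to 20% is a rough illustration. We can't convert a 75% knockdown directly into 7.5% labelling, because S-phase entry needn't scale with circle abundance and poorly transfected cells will keep cycling. The expected pattern is two similar controls and reduced labelling after knockdown.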